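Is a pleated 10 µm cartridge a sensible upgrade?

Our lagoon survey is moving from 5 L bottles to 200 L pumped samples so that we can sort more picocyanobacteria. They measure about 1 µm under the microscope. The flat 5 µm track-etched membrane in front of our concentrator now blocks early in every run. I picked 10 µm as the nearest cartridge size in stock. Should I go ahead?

Best answer: Start much coarser, with 35 µm pleated polypropylene, which can match your membrane's yield. Fibrous filters trap cells far smaller than their rating, so even a pleated 20 µm cartridge can lose about a third.

Support for 35 µm is limited, so check before stocking up. Run replicate batches of diluted culture through your complete rig at working flow, using each filter. From cytometer counts and volumes, calculate total cells recovered over total cells supplied. Go coarser if the cartridge clearly trails the membrane, then confirm with 200 L of lagoon water.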